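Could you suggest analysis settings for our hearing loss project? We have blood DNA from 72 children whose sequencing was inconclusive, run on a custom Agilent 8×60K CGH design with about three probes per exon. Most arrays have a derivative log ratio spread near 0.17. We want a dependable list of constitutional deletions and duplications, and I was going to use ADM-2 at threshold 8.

Use threshold 6, because 8 could cost you around half your real variants. The score scales with mean shift times the square root of probe count, so a single-exon change may barely pass 6 while a long, low ripple passes 8.

Switch centralization and GC correction on and Fuzzy Zero off. Accept calls from two probes upward with an absolute mean log2 ratio over 0.3. Then keep those in which at least one third of probes reach +0.5 for duplications or −0.8 for deletions, requiring two when the call has three probes. Ripples seldom come that close to a full copy change.

You and a colleague should each view all profiles, uncalled exons included, and grade candidates against flanking signal and noise. Verify reportable findings by qPCR, replicate several children to gauge misses, and redo arrays whose spread is 0.3 or higher.

The cutoffs are only lightly validated, so test them on your own refuted calls and small confirmed variants, easing them if true ratios are compressed. Do not apply them to suspected mosaics.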